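Glance at fetal mouse ovaries stained for TEX14, and you might decide that germ cells become much more connected with age. The protein does mark the bridges between them, but it builds up after they form. Young bridges are missed, and their maturation masquerades as new construction.

Glance at a slug genome's repeat report, and you might be equally deceived. The customary programs find dispersed repeats and short repeated units, while long arrays laid end to end can go unlisted. In each case, a count of the recognisable kind is taken for a count of everything.

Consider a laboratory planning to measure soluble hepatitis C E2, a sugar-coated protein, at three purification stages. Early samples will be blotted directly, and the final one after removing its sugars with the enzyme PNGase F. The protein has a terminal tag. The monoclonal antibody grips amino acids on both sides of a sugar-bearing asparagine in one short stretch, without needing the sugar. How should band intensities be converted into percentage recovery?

That calculation assumes that every stage is equally visible. Yet these samples differ in form, as young and old bridges do: the enzyme turns the asparagine into negatively charged aspartate. Like the overlooked arrays, the final product could drop out of the total, and a successful purification would be blamed for the loss.

No arithmetic will rescue that comparison. Where an antibody's binding stretch spans a sugar attachment site, PNGase F can remove the signal altogether, even if that asparagine is not an essential contact. Charge is the probable culprit, though the evidence extends to only one antibody.

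The laboratory should calculate recovery from undigested samples at every stage, against undigested standards. Any digest needs a duplicate blot for the tag, provided it lies far from the sugars, and a general protein stain with an enzyme-only lane. Another enzyme, EndoH, removes only some sugar chains but keeps the asparagine, so its product may remain visible. It should pass the same checks before its bands enter the calculation.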